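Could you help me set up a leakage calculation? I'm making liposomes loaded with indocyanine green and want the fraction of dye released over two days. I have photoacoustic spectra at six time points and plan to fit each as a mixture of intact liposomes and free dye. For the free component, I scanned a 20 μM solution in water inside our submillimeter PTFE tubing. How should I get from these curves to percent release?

Validate your free-dye curve before fitting anything. PTFE collects this dye on its surface, apparently as aggregates, leveling the two bands and redshifting the peak by perhaps 20 nm, though your shift may differ. That would distort your release fractions.

Repeat the scan with copper sulfate, nickel sulfate and water in the same tubing, watching for a bright rim on the dye alone. Subtract water from whole-tube averages, then divide by copper's signal-to-absorbance ratio at each wavelength. Nickel should recover its cuvette shape. If only the dye fails, try other tube materials until it fills the bore and matches its cuvette spectrum.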